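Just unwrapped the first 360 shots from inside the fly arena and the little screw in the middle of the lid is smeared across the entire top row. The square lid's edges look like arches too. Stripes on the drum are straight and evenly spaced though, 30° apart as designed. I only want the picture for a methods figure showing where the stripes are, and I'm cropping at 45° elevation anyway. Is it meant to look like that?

Yes, that is how a normal equirectangular unwrap looks. The single point directly above the camera is stretched across the whole top row, just as the poles are on a world map, so a screw in the middle of the lid fills all 360°. The lid's edges arch because the middle of each edge is closer to the camera than the corners are, and so sits at a higher elevation. Straight stripes at an even 30° are a good sign that the camera was level and centred.

Go ahead and crop at 45°, which will remove the screw. If the image covers the full 180° vertically, that means taking off the top quarter. Any bits of lid edge left in view are harmless.

For the figure, keep the aspect ratio locked, put azimuth ticks every 30°, and mark 0° elevation. Say in the caption that it is an equirectangular projection cropped at 45° elevation, and give the lens height if it differs from the fly's, since that changes how high the stripes appear to reach.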